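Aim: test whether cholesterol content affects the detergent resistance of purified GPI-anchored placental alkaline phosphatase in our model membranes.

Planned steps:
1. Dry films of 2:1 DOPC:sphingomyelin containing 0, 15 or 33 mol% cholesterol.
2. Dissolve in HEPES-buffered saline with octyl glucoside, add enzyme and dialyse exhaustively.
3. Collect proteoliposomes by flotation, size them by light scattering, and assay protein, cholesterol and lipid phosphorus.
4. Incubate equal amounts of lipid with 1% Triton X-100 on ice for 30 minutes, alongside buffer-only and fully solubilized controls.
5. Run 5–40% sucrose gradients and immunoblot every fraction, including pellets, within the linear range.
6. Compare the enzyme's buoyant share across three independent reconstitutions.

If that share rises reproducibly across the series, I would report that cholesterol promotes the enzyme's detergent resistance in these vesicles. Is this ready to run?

Picture what cold Triton meets in these vesicles. It readily dissolves fluid, DOPC-rich membrane, while tightly packed sphingomyelin and cholesterol tend to survive. The enzyme's largely saturated GPI anchor favours that ordered material, so we have a plausible route from cholesterol content to flotation.

We might worry that sphingomyelin can form a resistant gel on ice without cholesterol. That could lift our baseline, but DOPC is the majority lipid, and the cholesterol-free sample measures any such contribution. At equal total lipid, sphingomyelin also falls from roughly 33 to 22 mol% across the series, so a rising signal could not be explained by simply supplying more of it.

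Reconstitution could distort the comparison, since octyl glucoside carries cholesterol imperfectly and vesicle size or enzyme incorporation may vary with composition. However, we measure size, protein, cholesterol and phospholipid after flotation, so we know what we actually made. That flotation also removes unincorporated enzyme, while exhaustive dialysis deals with residual detergent. The buffer-only control shows that the enzyme floats with intact membranes, and the solubilized control shows where released enzyme runs. Blotting every fraction and the pellet accounts for aggregates and avoids relying on catalytic activity in detergent.

The deepest concern is that chilling and Triton can themselves create or enlarge ordered domains. That would matter if we claimed that the enzyme occupied rafts before extraction, or in living cells. Our proposed statement concerns only detergent resistance in these vesicles, which is what the gradient measures. It also holds whether cholesterol produces more resistant membrane or increases the enzyme's preference for it.

We can go ahead as planned. I am confident that the risk of a misleading result is low, and a reproducible rise in the buoyant share would support the conclusion as you have worded it.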